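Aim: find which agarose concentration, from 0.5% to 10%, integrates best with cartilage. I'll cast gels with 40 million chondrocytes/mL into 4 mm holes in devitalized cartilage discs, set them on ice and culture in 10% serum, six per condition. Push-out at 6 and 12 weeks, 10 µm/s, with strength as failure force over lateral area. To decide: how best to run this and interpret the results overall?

Push-out force would be misleading if some gels swelled and wedged themselves against the ring. That would require appreciable expansion after setting. Agarose is essentially uncharged and sets into a fairly rigid, already hydrated network, so it has little tendency to swell in medium. Gels cast in isotonic solution should stay close to their cast volume across this range. Differential swelling of the agarose is therefore unlikely to alter the ranking, and the design can stand.

Use low-gelling agarose, mix in the cells near 37 °C and cast promptly, especially at the viscous upper concentrations. Fill the holes flush, keep chilling time constant and distribute discs from each donor evenly across concentrations. Testing is destructive, so allow six constructs per concentration at each time point.

Centre the same plunger, slightly narrower than 4 mm, over a support with a slightly wider opening. Keep samples wet and push at 10 µm/s. Divide peak force by π × 4 mm × measured thickness. For a 2 mm disc, the area is about 25 mm², so 1 N corresponds to about 40 kPa. Record whether failure occurs at the interface or through the gel.

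Analyse concentration, time and their interaction, blocking by donor. Choose the concentration with the highest 12-week strength, using the gain from week 6 as evidence of developing attachment, and report a best range if neighbouring concentrations cannot be distinguished.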